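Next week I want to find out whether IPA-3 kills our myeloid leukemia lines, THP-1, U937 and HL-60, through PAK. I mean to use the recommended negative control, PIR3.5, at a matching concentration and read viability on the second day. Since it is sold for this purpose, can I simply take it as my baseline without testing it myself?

No, because "inactive" describes its effect on PAK and promises nothing about survival. It is mild in most leukemia lines at 20 μM for 48 hours, but it kills about 90% of HL-60 cells, compared with about 30% for IPA-3. Why is unknown, and I can't assume my lot and stock will behave the same way. With that as my baseline, I could wrongly write off IPA-3 as nonspecific.

So I need a DMSO arm. I'll split one flask of each line three ways, with both compounds at 20 μM, and count dead cells at 48 hours.

I also want to compare the lines, and equal dosing won't give equal cell-associated drug. I'll seed everything at 2×10^5 cells/ml. At one hour I'll read IPA-3's mean fluorescence on the cytometer, with 405 nm excitation and 450 nm emission, subtract the untreated signal and divide by cell volume.

I'll trust PIR3.5 only where it tracks DMSO. Wherever it kills, I'll subtract nothing, leave the mechanism open, and try a second lot, followed by an unrelated PAK inhibitor and knockdown.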